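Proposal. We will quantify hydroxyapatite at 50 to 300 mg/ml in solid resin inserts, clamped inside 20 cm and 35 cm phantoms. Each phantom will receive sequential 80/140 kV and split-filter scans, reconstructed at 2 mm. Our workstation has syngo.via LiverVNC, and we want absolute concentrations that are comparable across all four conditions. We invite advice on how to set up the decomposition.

Review. Movement between the two sequential passes is the usual objection, but clamped inserts will stay put.

My concern is that a tool developed for one substance will be measuring another. Such tools silently supply the original's properties. Bacterial geneticists meet this when they borrow replication speeds from other species: a slow grower probably copies its chromosome more slowly than assumed, and the surplus of partly copied DNA can pass for a gene duplication.

LiverVNC's borrowed quantity is the change in iodine's dual-energy ratio with object size. Calcium's changes less, so the default overcorrects it. In your larger phantom, expect sequential scans to leave residual calcium and read about 20% low. Split-filter values may saturate high or low. You would mistake a processing error for a limit of the acquisition.

Do not assume that a bigger phantom lowers the ratio. It can raise it in sequential scans while lowering it in split-filter scans, so establish your scanner's trend. For each of the four conditions, fit low-energy HU against high-energy HU and enter that slope. Switch the iodine beam-hardening correction off, or size will be counted twice. Use fat and resin as basis materials, calibrate enhancement against concentration separately for each condition, and check that virtual non-contrast values match a calcium-free insert.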